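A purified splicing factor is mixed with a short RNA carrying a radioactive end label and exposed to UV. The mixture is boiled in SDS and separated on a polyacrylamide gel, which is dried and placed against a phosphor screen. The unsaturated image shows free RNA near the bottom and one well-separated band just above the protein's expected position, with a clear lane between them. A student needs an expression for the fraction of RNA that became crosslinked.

Deducting a membrane background here would understate the yield. That background arises after transfer to nitrocellulose, where some products retain non-crosslinked RNA alongside complexes. This gel was imaged directly, so the ordinary derivation holds.

Each labelled RNA contributes the same average signal, k. Denaturation releases unlinked RNA, leaving C crosslinked molecules in the upper band and F free molecules below. After local background subtraction, the intensities are U = kC and L = kF. The constant cancels, giving the crosslinked fraction C/(C + F) = U/(U + L).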